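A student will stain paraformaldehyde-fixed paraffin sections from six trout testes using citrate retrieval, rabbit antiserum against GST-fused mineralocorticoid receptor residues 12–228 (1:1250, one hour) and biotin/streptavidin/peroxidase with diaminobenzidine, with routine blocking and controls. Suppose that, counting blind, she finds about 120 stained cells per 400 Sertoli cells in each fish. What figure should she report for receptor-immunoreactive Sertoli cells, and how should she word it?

I get 120 divided by 400, or 30%, so my question is whether enough of those cells could be falsely stained to alter that figure.

Could rabbit serum or the detection reagents simply stick? Serum contains roughly 10 mg/ml IgG, so 1:1250 gives about 8 μg/ml, an ordinary concentration for an hour on blocked sections. Endogenous peroxidase or biotin exposed by citrate retrieval could also produce brown deposit. To lower the true figure to 20%, though, background would have to account for 40 convincingly stained cells in every 400. That would be obvious in routine non-immune serum and no-primary controls, and I have no reason to expect it here.

I also wonder about antibodies to the GST partner, which those controls would miss. But the usual tag is a schistosome protein only distantly related to trout GSTs, so strong cross-reaction at this dilution seems unlikely. Preabsorption with GST alone would check it if she wants a firmer claim about the receptor itself. Her proposed measure is immunoreactivity, which also allows for unstained cells holding receptor below the detection limit.

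I would report about 30%, worded like this: “Approximately 30% of Sertoli cells were immunoreactive for the mineralocorticoid receptor in paraffin sections of trout testis (about 120 of 400 cells per fish, counted blind; n = 6 fish).” She should add the actual spread between fish.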